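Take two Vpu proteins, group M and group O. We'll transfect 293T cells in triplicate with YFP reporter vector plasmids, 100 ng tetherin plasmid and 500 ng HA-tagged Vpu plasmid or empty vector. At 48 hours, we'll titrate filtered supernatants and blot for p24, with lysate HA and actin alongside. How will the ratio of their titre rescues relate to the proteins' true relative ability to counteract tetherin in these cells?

Let's draw the chain first. Tetherin holds budded particles on the cell, Vpu relieves that block, and YFP titre counts the infectious particles that escape. Since 293T cells have little tetherin of their own, both proteins face essentially the same supplied challenge. Each rescue is the titre with Vpu divided by the titre with empty vector, so that shared denominator cancels when we take the ratio.

Now, 500 ng of each plasmid needn't give equal protein. Could one Vpu look inactive just because it is scarce? We would probably need a severalfold shortfall to turn a strong antagonist into an apparently dead one. With a fivefold plasmid excess over tetherin we have some likely headroom, and, more importantly, we are measuring both proteins through the same HA tag, against actin. A shortfall that large would be visible, so it isn't a hidden flaw. Comparable bands would dispose of this explanation.

We should also ask whether the scale has a ceiling. Once Vpu restores release fully, extra potency adds no titre. That would conceal a difference between two strong antagonists, but group O Vpu is typically weak against human tetherin, which we assume is the one used here. Group O viruses generally rely on Nef for that job. Saturation might trim the measured advantage of M, but it is unlikely to erase it. Supernatant p24 gives us a check that titre differences follow particle output.

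So we expect the ratio to be a fair measure of their relative ability to counteract tetherin in these cells at these doses, though not a per-molecule potency constant. Most likely, M will give a clear rescue while O stays near empty vector, with p24 following suit. With comparable HA signals, we can read that as a real functional difference.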